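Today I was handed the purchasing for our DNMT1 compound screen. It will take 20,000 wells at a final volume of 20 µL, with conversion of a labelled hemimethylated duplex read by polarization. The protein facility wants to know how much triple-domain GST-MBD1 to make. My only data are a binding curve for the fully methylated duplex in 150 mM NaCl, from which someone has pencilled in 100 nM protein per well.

I can't base the order on that curve, because it says nothing about substrate binding. At 150 mM NaCl, I expect this fusion to bind substrate and product almost equally, probably through electrostatic contacts multiplied by its three domains. A realistic starting point is 400 mM NaCl with 1.5 µM protein.

That changes the order fifteenfold. My wells total 0.4 L, so I need 600 nmol rather than 40 nmol, before dead volume and repeats. I can't assume competitor DNA would save protein, since it hasn't been tested as a replacement for salt.

The evidence comes from one DNA sequence and agreement between labs is uneven, so I'll run a pilot before committing.

First, I'll put each duplex at 10–20 nM in 20 mM HEPES, pH 7.4, with EDTA and DTT at 0.5 mM each. I'll try 150, 300, 400 and 500 mM NaCl, taking protein to several micromolar so that weakened binding doesn't look like no binding.

Next, I'll fit both dissociation constants and pick a salt where r = Kweak/Ktight is large and product still approaches saturation. My working concentration will be about √(Kweak × Ktight). Assuming simple binding and excess protein, I should get (√r − 1)/(√r + 1) of the full span. I'll verify linearity with 0–100% product mixtures after 10–15 minutes.

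Then I'll rehearse the additions. DNMT1 is inhibited by salt, so it gets 10 µL of NaCl-free reaction. I'll follow with 10 µL of double-strength detection mix, provisionally 3 µM fusion in 800 mM NaCl, which also stops the enzyme and dislodges it from the probe.

Finally, I'll budget extra wells to test hits against enzyme-free 1:1 substrate and product, to catch compounds that disturb detection. For now, I'll tell the facility to expect upwards of 600 nmol, pending the pilot.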